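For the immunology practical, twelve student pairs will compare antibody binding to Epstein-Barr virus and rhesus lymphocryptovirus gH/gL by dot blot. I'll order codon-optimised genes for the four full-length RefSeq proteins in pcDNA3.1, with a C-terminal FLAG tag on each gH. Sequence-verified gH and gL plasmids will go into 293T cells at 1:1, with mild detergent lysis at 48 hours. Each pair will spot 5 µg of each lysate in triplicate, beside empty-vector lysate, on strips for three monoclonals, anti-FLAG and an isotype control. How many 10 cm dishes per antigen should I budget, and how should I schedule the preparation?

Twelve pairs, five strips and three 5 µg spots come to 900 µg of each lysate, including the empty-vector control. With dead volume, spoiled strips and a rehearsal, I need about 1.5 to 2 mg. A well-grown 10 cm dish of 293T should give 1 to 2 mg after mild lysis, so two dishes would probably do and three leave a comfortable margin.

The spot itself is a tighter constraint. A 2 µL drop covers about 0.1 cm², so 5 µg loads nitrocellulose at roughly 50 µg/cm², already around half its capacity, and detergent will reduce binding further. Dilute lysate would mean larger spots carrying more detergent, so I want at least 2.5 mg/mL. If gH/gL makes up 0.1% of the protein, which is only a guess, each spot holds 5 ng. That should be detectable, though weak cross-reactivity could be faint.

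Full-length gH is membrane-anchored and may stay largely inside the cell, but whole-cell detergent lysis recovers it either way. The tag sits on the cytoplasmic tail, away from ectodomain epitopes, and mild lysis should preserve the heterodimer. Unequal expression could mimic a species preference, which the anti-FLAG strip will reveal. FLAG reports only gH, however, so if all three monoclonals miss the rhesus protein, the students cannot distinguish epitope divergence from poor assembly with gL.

Could anything spoil the rhesus protein that another transfection would not fix? An error in the database entry could, because sequence verification only compares the insert with my design. Reasoning cannot tell me whether this entry has one. Experimental results, though still sparse, indicate that RefSeq rhesus gH carries a probable error near residue 614, which removes a cysteine, and that this version expresses very poorly. Misfolding is a plausible but untested explanation. Aligning the entry with an independently determined rhesus sequence and EBV gH would show a short mismatched stretch with one extra residue.

I will make that alignment first and order the resequenced version six weeks before class. Three weeks before, I will transfect one dish per antigen and compare anti-FLAG signals across a dilution series, since correction need not make expression equal. I will provisionally budget three dishes per antigen and three for empty vector, adjust that from the measured yields, and freeze the class aliquots two weeks ahead.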